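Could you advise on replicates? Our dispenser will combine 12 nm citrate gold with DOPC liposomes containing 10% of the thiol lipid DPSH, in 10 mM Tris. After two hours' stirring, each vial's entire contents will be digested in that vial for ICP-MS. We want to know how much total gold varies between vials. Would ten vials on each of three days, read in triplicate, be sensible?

You are mixing similarly charged particles in low salt, where repulsion can keep them from ever bonding. DPSH's phosphate makes the membrane negative, so expect the citrate gold to remain free despite the thiols. Anyone measuring attachment would first need to make the vesicles positive, with a cationic lipid or temporary acidification.

To affect your answer, however, some step would have to distinguish bound gold from free gold. You digest everything, so each atom counts wherever it was, and the preparation can stay as it is.

Go ahead with the thirty vials. Randomise their reading order, average each triplicate to give one value per vial, and report variation within and between days, using the repeat readings to estimate the instrument's share.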